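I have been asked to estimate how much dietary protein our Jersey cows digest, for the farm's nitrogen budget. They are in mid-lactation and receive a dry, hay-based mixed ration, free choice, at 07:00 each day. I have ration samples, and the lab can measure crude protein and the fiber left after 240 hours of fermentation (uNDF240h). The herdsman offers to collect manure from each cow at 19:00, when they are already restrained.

His offer puts every sample 12 hours after feeding, and that matters because I will divide by the fecal marker:

Protein digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal protein / diet protein)]

Everything goes in on a dry matter basis. With one morning delivery, fecal uNDF240h tends to bottom out at 0–4 hours and peak near 12. Calculated fiber digestibility follows it, and protein digestibility is sensitive to timing too. Evening samples alone could therefore distort my budget, however many cows he sampled.

I will accept the 19:00 visit and add another at 07:00, as the next feed arrives. Averaging that pair over three days should roughly balance the high against the low. If we can manage only one visit, I want it at 15:00, hour 8.

This pattern rests on sparse Holstein evidence. For several Jerseys, I will also sample every three hours, day and night, and pool equal dry weights per cow. If my shortcut consistently falls on one side of those composites, I will move the times.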